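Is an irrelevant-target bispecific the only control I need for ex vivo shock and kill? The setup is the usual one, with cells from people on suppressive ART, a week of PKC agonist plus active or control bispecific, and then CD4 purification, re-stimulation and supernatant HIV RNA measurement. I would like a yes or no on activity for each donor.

Your cells get stimulated twice, and the first round can blunt the second. In some donors, the agonist alone lowers the final RNA, so a working bispecific may look just like its control.

Add replicated vehicle and agonist-only pretreatments for each donor. Before viewing the active arm, mark donors whose agonist/vehicle ratio shows a fall beyond replicate noise. For them, no difference between active and control means "cannot tell". Keep them in your report. This might affect around half of donors, but data are sparse, so check your own.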